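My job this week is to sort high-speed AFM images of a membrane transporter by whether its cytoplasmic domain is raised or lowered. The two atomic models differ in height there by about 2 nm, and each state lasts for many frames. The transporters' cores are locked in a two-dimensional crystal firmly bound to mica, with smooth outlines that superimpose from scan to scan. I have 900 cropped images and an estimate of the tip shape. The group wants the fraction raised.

Matching against static simulated images is the standard choice, and its weakness is that it ignores movement between scan lines. When a tethered or loosely adsorbed particle jiggles, its ragged boundary can dominate the score and select the wrong conformation. That would call for a classifier and denoiser trained on scans with line-by-line pose jitter.

Here, though, the crystal holds each core still, and the smooth, repeatable outlines confirm it. There is no such boundary distortion to mislead the fit, and I am separating just two well-spaced heights. Ordinary template matching should do the job.

I will render both models at our pixel size with the estimated tip, oriented as the lattice dictates. After leveling the images, I will search over small offsets, calculate the correlation with each template, and take the better match. I will inspect close scores and confirm that the labels track the measured domain height. Then I will report the fraction raised, estimating uncertainty across molecules because consecutive frames of one transporter are not independent.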